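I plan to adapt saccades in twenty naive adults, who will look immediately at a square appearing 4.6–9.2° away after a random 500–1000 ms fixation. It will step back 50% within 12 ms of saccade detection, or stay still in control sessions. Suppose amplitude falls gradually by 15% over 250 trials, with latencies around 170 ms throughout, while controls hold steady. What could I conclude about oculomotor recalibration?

The first alternative to consider is that repeated saccades simply shrink through fatigue or waning attention. That would have to produce a 15% decline in the step sessions while producing none in otherwise matched control sessions. Your steady controls and stable latencies make it very unlikely.

A more interesting possibility is deliberate aiming short. A 50% step moves the target by 2.3 to 4.6°, which some people may notice despite saccadic suppression. However, a strategy large enough to explain the result would usually appear as an abrupt change, often with longer latencies. Yours develops gradually, at a latency typical of reactive saccades, with unpredictable target timing and varying distance. Provided individual curves are also gradual, strategy is probably a minor contributor.

The step could also conceivably alter the movement in flight, but these saccades last only roughly 30 to 45 ms, too little for new visual information to steer them appreciably. Your display change should generally fall within the movement, leaving an error on landing that influences later trials. Such online steering would also appear from the first trial, without needing to accumulate.

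You could reasonably conclude that the backward step induced gain-decreasing adaptation of reactive saccades, meaning that the oculomotor system recalibrated in response to consistent postsaccadic error. A 15% reduction compensates for about 30% of the imposed step, a plausible partial adaptation over 250 trials. Express it as primary saccade amplitude divided by initial target distance, relative to baseline and control. A short final block with the target extinguished during the saccade would measure the aftereffect, which I would expect to persist. These data would not by themselves locate the change in the brain or show that perceived location or attention had shifted.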